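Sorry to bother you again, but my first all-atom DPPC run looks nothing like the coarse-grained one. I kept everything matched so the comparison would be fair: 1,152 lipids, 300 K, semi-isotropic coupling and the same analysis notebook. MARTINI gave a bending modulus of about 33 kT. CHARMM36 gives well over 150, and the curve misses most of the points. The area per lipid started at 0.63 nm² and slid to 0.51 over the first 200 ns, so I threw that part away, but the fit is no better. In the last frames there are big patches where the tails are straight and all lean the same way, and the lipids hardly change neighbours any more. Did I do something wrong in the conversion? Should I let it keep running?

Your conversion is probably fine: the bilayer has frozen into a gel. DPPC melts at about 314 K, so CHARMM36 is doing the right thing at 300 K, and straight, tilted tails, 0.51 nm² per lipid and arrested diffusion are the classic signs. MARTINI DPPC stays fluid to lower temperatures. Your fit assumes a fluid membrane, so the 150 kT isn't meaningful.

Stop this run, since it will only become more ordered, and do the following:

1. Restart at 323 K from your original fluid structure with new velocities. The gel can be slow to melt, so avoid the final frame.

2. Check that no MARTINI settings carried over. In GROMACS, use PME, a 2 fs step with bonds to hydrogen constrained, force switching from 1.0 to 1.2 nm and no dispersion correction.

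3. Equilibrate for 50 to 100 ns. The area should settle around 0.60 to 0.63 nm², with lipids swapping neighbours freely.

4. Collect about 500 ns and fit only the low-q modes, checking that the two halves agree. Expect roughly 25 to 35 kT.

5. Rerun MARTINI at 323 K too, so that both temperature and phase match.

If you need 300 K specifically, switch both models to POPC, which is comfortably fluid there.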